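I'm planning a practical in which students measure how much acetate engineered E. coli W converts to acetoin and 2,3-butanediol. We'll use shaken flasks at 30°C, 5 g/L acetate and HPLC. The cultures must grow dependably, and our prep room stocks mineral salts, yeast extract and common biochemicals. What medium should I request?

Consider whether anything you add for dependable growth could also become product. If a mixture already supplies the input under test, the control reads high and the deliberate addition achieves little. Cell-free translation mixtures have this trouble: omit a nucleotide-making enzyme and its activity persists, because other ingredients carry it. Those ingredients must be dropped or cleaned.

Your second supplier would be yeast extract. At 5–10 g/L it can give healthy cultures with almost no extra product from acetate. Students would either overstate conversion or subtract an acetate-free control and have next to nothing left.

Request well-buffered mineral medium with trace metals, vitamins and about 0.9 g/L aspartate, given once. If possible, use a host lacking ldhA and adhE, even in aerated flasks. Inoculate washed cells at OD600 0.5, keep the acetate-free control, and expect about 0.25 g/L net for both products together.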